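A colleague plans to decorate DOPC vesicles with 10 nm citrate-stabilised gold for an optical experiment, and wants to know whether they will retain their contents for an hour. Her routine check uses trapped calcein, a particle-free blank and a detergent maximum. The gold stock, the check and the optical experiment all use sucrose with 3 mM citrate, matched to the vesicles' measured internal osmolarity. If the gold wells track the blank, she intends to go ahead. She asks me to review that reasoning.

Calcein release reflects the particles and their medium together. In fluid phosphocholine vesicles, 10 nm citrate-stabilised gold causes rapid leakage when NaCl is present, whereas gold or salt alone causes almost none. This misleads people when they measure in saline and blame the particles alone, or carry a result over to a medium with a different salt content.

Her work uses the same sucrose medium from beginning to end. There is no added NaCl to stiffen the bilayer or screen the particles' charge, and there is no osmotic mismatch. Whichever proposed explanation of the joint effect is right, its cause is absent. Her check measures retention under exactly the conditions in which she needs it, so the usual procedure is sound.

She should first remove free calcein by gel filtration into her sucrose medium. She then dispenses vesicles at 250 μM lipid into six wells, adding gold at the working dose to three and an equal volume of medium to the other three. She follows fluorescence for the full hour, exciting at 494 nm and reading at 514 nm. Finally, she adds 10% (v/v) Triton X-100 and reads the maximum after 30 minutes.

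The percentage released by adding gold is 100 × (F − B)/(M − B), where F is the mean of the gold wells, B is the blank at the same time and M is the detergent maximum. The blank's own trace shows how well undecorated vesicles hold their dye.

She should expect the gold wells to stay close to the blank, because this gold causes negligible leakage from DOPC in sucrose. Her reading of that outcome is right: the vesicles keep their contents with gold present in this medium. I approve the plan as written, and she should run the six wells and proceed to the optical experiment on that result.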